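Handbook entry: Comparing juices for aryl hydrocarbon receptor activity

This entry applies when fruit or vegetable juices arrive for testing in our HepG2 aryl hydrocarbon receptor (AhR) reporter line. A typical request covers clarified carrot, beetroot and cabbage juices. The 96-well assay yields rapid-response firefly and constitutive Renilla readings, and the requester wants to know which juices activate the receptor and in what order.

1. Plate cells in growth medium one day early so they attach.
2. Make treatments in warm PBS without calcium or magnesium. This matters most, because dark-stored DMEM alone can give roughly 200 times the PBS signal or more, concealing responses. Its suppression by 10% FBS ranges unpredictably from modest to nearly complete.
3. Titrate from 10% juice with solvents matched, since toxicity and saturation distort comparisons.
4. Assign triplicates to juices, vehicle and a known agonist, with and without 10 µM CH-223191. Inhibition supports AhR involvement.
5. Rinse away the medium to limit carryover, then apply 100 µL for four hours at 37°C. Inspect before lysis, because PBS loosens cells.
6. Normalise firefly to Renilla, then to the vehicle mean in that fluid, to obtain fold induction.
7. Retest leading juices in pure adult human serum and name the fluid in reports, because rankings can invert. Verify hits by CYP1A1 mRNA.
8. Log vehicle signals in PBS, serum and medium across days, with and without antagonist, because the expected background rests on limited evidence.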